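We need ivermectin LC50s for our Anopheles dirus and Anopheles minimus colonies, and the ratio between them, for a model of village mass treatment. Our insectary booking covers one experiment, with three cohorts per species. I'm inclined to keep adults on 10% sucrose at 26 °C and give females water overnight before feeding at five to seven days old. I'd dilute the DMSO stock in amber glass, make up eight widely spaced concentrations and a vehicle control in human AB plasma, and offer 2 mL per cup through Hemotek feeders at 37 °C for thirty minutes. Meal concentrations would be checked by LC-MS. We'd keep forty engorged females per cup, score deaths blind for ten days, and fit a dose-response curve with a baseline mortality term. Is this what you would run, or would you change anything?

The part I would question is plasma as the meal. Refusal to feed is probably not the main danger, since anophelines depend much less on red cell ATP than Aedes do. My concern is what the resulting LC50 would mean. Females feeding on blood concentrate the cells, excrete fluid and then digest a large protein load. Plasma removes most of that protein and may change both the volume retained and how ivermectin is absorbed. I can't predict the size of the shift, but it need not be equal in the large An. dirus and the small An. minimus, so it may not cancel in your ratio. Pale meals also make partial feeds harder to recognise.

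Your controls would miss this. LC-MS confirms the concentration offered, and the baseline term accounts for deaths without drug, so you could get tidy curves that misrepresent mosquitoes biting treated villagers.

The other risks look adequately covered. Losses during dilution should be limited by amber glass and revealed by LC-MS, while the vehicle control addresses DMSO toxicity. Wide spacing costs some precision, but is sensible when the species may differ severalfold and you have one chance to bracket both. Overnight access to water alone is routine, ten days should capture most delayed deaths, and about 120 females per concentration across three cohorts is a reasonable basis for each curve.

I would replace the plasma with fresh heparinised or defibrinated human whole blood, feeding both species from the same spiked preparations in each cohort. Because ivermectin partitions mainly into plasma, run your LC-MS on both the whole meal and its separated plasma, so you can express the LC50s in whichever concentration your model uses. Keep the rest as you have planned it.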